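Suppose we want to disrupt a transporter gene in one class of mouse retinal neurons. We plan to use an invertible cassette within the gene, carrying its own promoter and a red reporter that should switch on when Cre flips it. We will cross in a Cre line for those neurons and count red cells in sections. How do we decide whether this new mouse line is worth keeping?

Most people would count once and abandon a line without red cells. In flies, that can waste working stocks. FlpStop insertions in Gad1 and VGlut leave Mi1 neurons dark despite GAL4 and Flp, yet label other neurons. Whether mouse cassettes behave similarly is unknown, so borrow the precaution. Mark your target cells independently in green and count the red fraction in several retinas. If few are red, cross to a broadly expressed Cre. Red cells there show that the allele can work, so keep it. If that is dark too, check the cassette by PCR before giving up the line.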